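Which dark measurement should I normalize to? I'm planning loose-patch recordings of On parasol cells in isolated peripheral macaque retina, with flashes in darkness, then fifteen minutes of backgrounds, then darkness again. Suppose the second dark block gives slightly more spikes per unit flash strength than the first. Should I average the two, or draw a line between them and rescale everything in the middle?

A pair like that can come from a perfectly stable cell. In isolated peripheral macaque retina, On parasol gain (response per unit flash strength) is a bit below its peak in darkness, and it comes closer after background light. Averaging would then blend two states, and rescaling would correct for drift that never occurred.

Your two blocks alone can't tell you whether that is what happened. In a fresh piece, measure dark gain twice, fifteen dark minutes apart. Reuse two or three flash strengths, as dark responses scale nonlinearly. Then measure gain on 0.05 photoisomerizations per rod per second, where it repeats well, run your series, and remeasure both that reference and darkness.

Compare the changes with your trial noise. With no shifts, either dark block will do. With a shifted reference, or a dark shift before light, wait and retest, and drop the data if it lasts. With only a dark shift after light, start by taking all dark data first and normalizing to those, and let the dim background report drift.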